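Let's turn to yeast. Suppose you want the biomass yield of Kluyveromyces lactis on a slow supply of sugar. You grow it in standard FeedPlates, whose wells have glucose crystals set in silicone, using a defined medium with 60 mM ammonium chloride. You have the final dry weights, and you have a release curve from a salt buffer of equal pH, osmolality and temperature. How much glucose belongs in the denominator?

First, remeasure release in the yeast's own medium, ammonium included, without cells. Sample three wells at each time, correct evaporation by weight, and fit glucose = rate × time + intercept before the curve flattens. Evaluate that at harvest, provided harvest falls within the fitted range.

Why bother? From about 20 mM upward, ammonium cuts this plate's measurable delivery roughly in half, perhaps through ammonia reacting with the embedded glucose. Your carefully matched buffer would double the denominator and halve the yield. A reformulated high-release silicone hardly responds to ammonium, pH or osmolality, so always calibrate the plate type you use.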